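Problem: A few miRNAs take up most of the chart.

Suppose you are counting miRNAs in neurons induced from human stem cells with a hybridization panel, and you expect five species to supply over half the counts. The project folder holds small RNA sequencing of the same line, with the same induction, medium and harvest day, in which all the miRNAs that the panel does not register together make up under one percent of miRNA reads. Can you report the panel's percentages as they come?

Diagnosis: A top-heavy chart is not itself a fault. Percentages become misleading when the panel overlooks an abundant miRNA, because the total is then too small and every visible species gets too much of it. This is known for miR-124 on the nCounter human v1 kit in one iPS line early in Neurogenin induction, where qPCR suggests that the missed miRNA is the largest component. Such a case calls for qPCR of biologically expected miRNAs and an estimate of the missing counts from miRNAs measured on both platforms.

Here, the sequencing already tells you how much lies outside the panel's view, and it applies to the same cells under the same conditions. If the omitted fraction is f, each reported share is inflated by 1/(1 − f). With f below 0.01, a share of 20% would fall no lower than about 19.8%, and the leading miRNAs would keep their order.

Action: Apply the usual background checks, normalize to the positive controls, and divide each count by the total. Report the results as shares of profiled miRNA, cite the sequencing, and add no estimated counts.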